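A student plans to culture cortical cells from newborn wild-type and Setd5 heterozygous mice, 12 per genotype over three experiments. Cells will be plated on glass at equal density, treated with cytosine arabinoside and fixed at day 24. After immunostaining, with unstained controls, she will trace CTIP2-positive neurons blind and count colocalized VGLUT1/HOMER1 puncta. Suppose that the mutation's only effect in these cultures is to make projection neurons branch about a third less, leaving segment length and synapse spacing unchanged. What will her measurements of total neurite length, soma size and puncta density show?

I start with the geometry. Total neurite length is the number of segments multiplied by their mean length. If there are about a third fewer branches and segments keep their length, the total falls by about a third, or slightly less if the unchanged primary neurites make up much of the arbor. Nothing in the supposed effect alters the cell body.

For puncta, I need to consider the denominator. Unchanged synapse spacing means the same number of VGLUT1/HOMER1 pairs per micrometre of dendrite, so a smaller arbor carries proportionally fewer synapses at the same density. Counts per neuron would fall, and counts per image field could too, but neither would indicate wider spacing.

Could different proportions of neurons and glia distort this? Glia do influence growth and synapse formation, but mimicking or hiding a change of a third would take a substantial imbalance that consistently followed genotype. Here the mutation affects only branching, plating density is equal, and cytosine arabinoside limits glial expansion in both groups. Tracing only CTIP2-positive cells also keeps the comparison within a similar neuronal class. Chance differences between preparations should add scatter without a consistent direction.

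I therefore expect heterozygous neurons to show roughly a third less total neurite length, unchanged soma size and unchanged puncta density per length of dendrite. The total number of synapses on each traced neuron should be lower by roughly the same proportion as its dendritic length.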